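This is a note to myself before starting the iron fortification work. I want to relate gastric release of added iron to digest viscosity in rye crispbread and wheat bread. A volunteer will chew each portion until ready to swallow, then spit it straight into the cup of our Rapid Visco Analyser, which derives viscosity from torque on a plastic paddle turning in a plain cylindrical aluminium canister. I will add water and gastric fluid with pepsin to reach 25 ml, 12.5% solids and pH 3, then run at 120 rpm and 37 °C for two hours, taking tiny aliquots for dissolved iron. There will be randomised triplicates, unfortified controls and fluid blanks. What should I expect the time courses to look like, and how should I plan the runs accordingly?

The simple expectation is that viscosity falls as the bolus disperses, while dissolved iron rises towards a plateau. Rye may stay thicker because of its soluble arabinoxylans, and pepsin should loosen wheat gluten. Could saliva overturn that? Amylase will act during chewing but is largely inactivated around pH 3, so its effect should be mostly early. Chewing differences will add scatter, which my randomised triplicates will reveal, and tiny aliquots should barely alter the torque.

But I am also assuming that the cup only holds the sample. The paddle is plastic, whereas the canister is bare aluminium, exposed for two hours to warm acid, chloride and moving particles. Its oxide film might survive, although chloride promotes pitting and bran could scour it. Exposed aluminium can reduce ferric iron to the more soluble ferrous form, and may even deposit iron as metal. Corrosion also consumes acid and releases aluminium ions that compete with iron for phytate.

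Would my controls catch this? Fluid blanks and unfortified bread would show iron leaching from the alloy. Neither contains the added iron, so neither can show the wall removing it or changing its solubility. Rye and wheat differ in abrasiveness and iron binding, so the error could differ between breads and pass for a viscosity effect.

One iron-spiked digest of each bread, stirred in both aluminium and plastic, will show whether the canister needs coating. But the wall has another property that matters before any of that chemistry, which is that it is smooth. What will actually break the bolus up? Chewing until ready to swallow produces a lump bound with saliva, and I am surrounding it with thin liquid. Such liquid transmits little stress, and nothing stationary holds the lump while the paddle pushes it. It will probably just ride around.

In the plain cup I therefore expect delayed breakdown, torque that poorly represents the digest, and iron emerging slowly from the lump's interior. I cannot say whether viscosity would read high or low, and triplicates could reproduce the error.

The lump needs something to break against. I will keep the standard paddle and fix three vertical plastic baffles, about 1 mm thick, evenly around the wall, leaving the paddle free to turn. Fragments catching on them should give brief spikes that fade as the bolus disintegrates, so I will read the unsmoothed spikes separately from the baseline. The altered geometry makes the viscosities comparative. Once a pilot with each food shows no lump riding on the paddle, I will run the randomised triplicates in the baffled cup.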